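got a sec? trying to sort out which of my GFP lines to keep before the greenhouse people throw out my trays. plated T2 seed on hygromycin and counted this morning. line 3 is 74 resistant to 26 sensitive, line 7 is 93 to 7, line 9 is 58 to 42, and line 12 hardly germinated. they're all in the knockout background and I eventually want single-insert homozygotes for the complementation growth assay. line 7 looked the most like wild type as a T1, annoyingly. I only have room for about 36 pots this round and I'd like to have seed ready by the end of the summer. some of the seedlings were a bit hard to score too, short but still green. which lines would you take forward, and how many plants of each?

I'd pot 14 of line 3, 16 of line 7 and 6 of line 9, and drop line 12, keeping its seed packet.

Line 3 is your best bet, as 74:26 fits 3:1 for a single locus. A third of the resistant plants should be homozygous, so expect four or five. Harvest each plant separately, plate about 100 T3 seeds from each, and keep the fully resistant families. One locus can still hold tandem copies, so use qPCR if you need a true single copy.

Line 7 fits 15:1, suggesting two unlinked loci, and the extra dose may explain its good rescue. It's worth the space because you'll want a second independent line. About a quarter of its resistant plants will carry just one hemizygous insert, so expect four T3 families segregating 3:1. Take those on to get homozygous T4 seed, and recheck rescue. Fully resistant T3 families won't do as a shortcut, since many still carry both loci.

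Line 9 has too few resistant plants for 3:1, which could mean misscoring, silencing or poor transmission. Rescore it before potting, because on hygromycin sensitive seedlings often stay green but short. Trust those with true leaves and roots growing well into the agar. If it comes out near 3:1, give it 12 pots and cut lines 3 and 7 to 12 each. If it stays skewed, give its pots to line 7. For cleaner scoring next time, give stratified seed about 6 hours of light, two days of darkness and then a day of light, after which the resistant seedlings have long hypocotyls.

Assuming this is Arabidopsis, allow 8 to 10 weeks to T3 seed under long days, plus two or three for drying and testing. Line 7 needs roughly three more months, so it may miss your deadline. Before the trays go, collect any remaining T1 seed, as untested lines could give you a second single-locus line sooner.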